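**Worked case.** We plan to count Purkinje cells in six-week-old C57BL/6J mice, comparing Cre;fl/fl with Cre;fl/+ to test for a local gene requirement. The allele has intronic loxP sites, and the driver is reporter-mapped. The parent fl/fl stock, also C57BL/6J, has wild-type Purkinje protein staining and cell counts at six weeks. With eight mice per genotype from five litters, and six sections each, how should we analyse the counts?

The groups differ in how much modified DNA they inherit, besides the deletion itself. Where preparation and treatment travel together, statistics will award both effects to the treatment. Even an intronic, cassette-free floxed allele that passes qPCR can be nearly null on its own, making a global defect look local.

For that to happen, however, homozygotes must be impaired without Cre. The parent stock has normal protein and anatomy in the very cells, age and background under study, so the planned comparison stands.

Count blind, and average the six sections to give one value per mouse. Fit genotype with litter as a blocking factor, and report the difference, with its confidence interval, as the effect of deletion in the recombined lineage.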